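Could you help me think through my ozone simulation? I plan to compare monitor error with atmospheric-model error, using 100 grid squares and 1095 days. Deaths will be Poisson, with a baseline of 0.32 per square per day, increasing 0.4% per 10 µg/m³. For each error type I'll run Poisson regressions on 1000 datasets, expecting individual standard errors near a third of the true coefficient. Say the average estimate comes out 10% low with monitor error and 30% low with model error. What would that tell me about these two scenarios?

My first question is what the average coefficient responds to. It reflects systematic distortion from exposure error, but also the luck of the Poisson draws. Could 1000 datasets leave enough noise to imitate bias? If each estimate has a standard error of a third of the true coefficient, their mean has one of about 33% divided by the square root of 1000, or roughly 1%. With no bias at all, I'd expect averages between about 98% and 102% of the truth. Your shortfalls are roughly 10 and 28 Monte Carlo standard errors, and the gap between them is about 13 times its own standard error. Even if individual estimates were twice as noisy as expected, chance wouldn't explain this.

Could the regression itself give low estimates, with only 0.32 deaths per square per day? I get about 35,000 deaths per dataset, and that total is what matters for a simple Poisson fit. Small-sample bias should be negligible, so fitting the generating model to the true exposures should recover the coefficient.

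I would therefore read the result as real attenuation in both scenarios, about three times as large with model error. The true 0.4% increase per 10 µg/m³ would appear on average as about 0.36% with monitor error and 0.28% with model error, with each bias known to roughly two percentage points either way. Under the error structures you specified, the monitor data give the less biased estimate, and 1000 simulations are ample to show it.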